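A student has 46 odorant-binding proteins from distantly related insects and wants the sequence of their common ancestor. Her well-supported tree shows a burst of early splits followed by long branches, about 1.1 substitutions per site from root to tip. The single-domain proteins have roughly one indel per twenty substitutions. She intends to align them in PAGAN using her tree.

**Will her tree improve the result?** It may not. In divergent, gappy, star-like families, even the correct guide tree can worsen PAGAN and Clustal Omega roots while improving shallower ancestors. PRANK benefits throughout.

**What should she run?** She should use MAFFT L-INS-i, which tends to recover roots better, and cross-check with PRANK guided by her tree. Both reconstructions should use her tree.

**Which result deserves suspicion?** An overlong ancestor does, because splitting homologous residues across columns probably creates spurious residues. These expectations rest on simulations, so she can check them by simulating on her tree.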